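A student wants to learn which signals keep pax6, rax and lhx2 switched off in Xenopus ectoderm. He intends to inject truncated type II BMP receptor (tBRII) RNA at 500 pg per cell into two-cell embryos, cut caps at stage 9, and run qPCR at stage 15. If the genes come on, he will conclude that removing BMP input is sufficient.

Blot for phospho-Smad2 as well as phospho-Smad1/5/8 before interpreting any transcript.

Question 1. How should he run this check, and why isn't qPCR enough?

He should collect stage 15 caps at his working dose alongside tracer-only controls. If phospho-Smad2 is too faint, he should repeat with 50 pg of Smad2 RNA in every group. tBRII suppresses Activin/Nodal as well as BMP signaling, and at this dose he can expect most phospho-Smad2 to disappear while phospho-Smad1/5/8 roughly halves. A rise in rax cannot reveal which loss mattered. Findings aren't uniform across labs, so his own blot must decide.

Question 2. What should he do with each possible result?

If phospho-Smad1/5/8 falls and phospho-Smad2 holds, he keeps his dose and interpretation. If both fall, he should first titrate downward against both signals, staying below the dose that suppresses Smad2. There is no assurance that any dose separates them. If none does, he can call the treatment dual inhibition or move to drugs, starting with 20 µM dorsomorphin for BMP and 100 µM SB431542 for Activin/Nodal. He must confirm that each lowers its target and largely spares the other. Dorsomorphin reduces Smad2 activity at 30 µM and kills cells at 40 µM, while SB431542 lowers phospho-Smad1/5/8 slightly at 100 µM and substantially at 200 µM.

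Question 3. What if he later wants to make retina?

Frog caps given 20 µM dorsomorphin plus 100 µM SB431542 from stage 9 to 15 nearly always form retina when grafted into the eye field. With dorsomorphin or tBRII alone, he should expect half or fewer to do so. However, dual inhibition represses eye-field genes in at least one adherent human embryonic stem cell line. He should therefore block both pathways in frog caps, and elsewhere retain Activin/Nodal inhibition only if retinal output is better with it than without.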